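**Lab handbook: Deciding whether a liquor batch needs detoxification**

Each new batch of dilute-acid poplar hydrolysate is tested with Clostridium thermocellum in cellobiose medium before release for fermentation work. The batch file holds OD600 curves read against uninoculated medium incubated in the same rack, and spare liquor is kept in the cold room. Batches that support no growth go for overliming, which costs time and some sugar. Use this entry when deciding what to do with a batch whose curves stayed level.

1. Hold the decision. Wild-type and tolerant strains can bleach this liquor enough to read negative against the rack blank, so level curves may conceal modest growth.
2. Repeat the cultures, reading mixed samples against water from inoculation onward to establish a baseline.
3. Centrifuge each sample, promptly read its supernatant identically, and subtract that value. This removes the culture's own remaining color.
4. Accept a corrected rise beyond replicate noise as growth, because fading no longer offsets it.
5. Confirm flat results by washed-pellet protein before ordering treatment, since the correction needs checking on each material.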